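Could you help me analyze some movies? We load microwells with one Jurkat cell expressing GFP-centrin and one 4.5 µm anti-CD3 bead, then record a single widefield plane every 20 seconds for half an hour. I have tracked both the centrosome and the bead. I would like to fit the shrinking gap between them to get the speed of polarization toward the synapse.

Plan to film the cells landing on flat anti-CD3-coated glass instead. Jurkat cells can efficiently engulf these beads, so your shrinking gap could be a bead traveling inward, which one plane can miss. Collect z-stacks with a membrane label, and follow centrosome centering and height divided by cell height, using non-activating adhesive glass as a reference. There is no established uptake frequency, so also take membrane-labeled stacks in your microwells throughout the half hour. Keep beads only if engulfment is rare. Until then, your tracks show proximity that uptake could explain.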